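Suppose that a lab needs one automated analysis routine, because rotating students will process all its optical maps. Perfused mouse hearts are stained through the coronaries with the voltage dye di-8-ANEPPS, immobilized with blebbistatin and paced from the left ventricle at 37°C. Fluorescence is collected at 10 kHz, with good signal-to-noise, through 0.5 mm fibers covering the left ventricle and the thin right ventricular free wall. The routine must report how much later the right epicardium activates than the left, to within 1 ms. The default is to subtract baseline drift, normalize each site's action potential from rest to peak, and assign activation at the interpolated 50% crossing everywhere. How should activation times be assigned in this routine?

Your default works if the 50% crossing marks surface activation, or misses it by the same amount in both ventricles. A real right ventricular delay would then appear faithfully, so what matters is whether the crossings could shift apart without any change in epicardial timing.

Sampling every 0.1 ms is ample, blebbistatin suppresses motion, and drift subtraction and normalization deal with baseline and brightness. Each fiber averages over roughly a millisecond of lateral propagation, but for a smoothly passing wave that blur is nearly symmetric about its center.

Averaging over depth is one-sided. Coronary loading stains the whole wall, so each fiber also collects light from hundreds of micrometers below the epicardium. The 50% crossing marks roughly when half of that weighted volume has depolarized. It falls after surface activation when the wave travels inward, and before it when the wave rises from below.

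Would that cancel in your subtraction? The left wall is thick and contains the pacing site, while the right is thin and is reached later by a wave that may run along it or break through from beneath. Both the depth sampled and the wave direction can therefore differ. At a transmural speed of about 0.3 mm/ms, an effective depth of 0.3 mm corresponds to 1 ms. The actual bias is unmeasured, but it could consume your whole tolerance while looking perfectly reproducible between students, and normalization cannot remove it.

On the right, that sampling depth may even exceed the wall's thickness, so I should ask what lies behind it. The septum does, and it is stained by the same perfusion but need not activate at the same time. A right-sided fiber could thus record two wavefronts in one upstroke.

Geometry takes me only as far as that possibility. The resulting shape and error are experimental observations. Right ventricular signals commonly show a sharp rise followed by a slower one, tentatively attributed to the septum, and their midpoint trails electrical activation by something like 2 ms. Uniform upstrokes show almost no offset. Your default could therefore add a spurious lag larger than your tolerance. Timing the sharp rise by its slope roughly halves the error, though these sizes are thinly supported and may vary with your optics.

I would use maximum dF/dt at every site, with one fixed, light, zero-phase filter. Have the routine map the two-phase upstrokes and confirm that their assigned times sit on the initial rise. Since the remaining bias could still use up your whole millisecond, check the delay once against the steepest downstrokes of surface electrograms before the students take over.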